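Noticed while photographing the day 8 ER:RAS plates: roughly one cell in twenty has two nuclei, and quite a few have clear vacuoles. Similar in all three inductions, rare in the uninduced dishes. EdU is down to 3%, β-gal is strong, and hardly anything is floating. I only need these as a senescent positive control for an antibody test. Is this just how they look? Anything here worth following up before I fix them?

Yes, that's how they look, and you can go ahead and fix them. Clear vacuoles are very common in RAS-induced senescence, and 5% binucleate cells is unremarkable, since some cells fail to complete division on their way into arrest. With 3% EdU, strong β-gal, little death and three matching inductions, you have a good positive control and nothing that needs chasing.

Fix the uninduced cells alongside them, ideally while still subconfluent, since crowding can change marker expression. For immunofluorescence, 4% formaldehyde for 10 to 15 minutes at room temperature, followed by 0.2% Triton X-100 for 10 minutes, is a good default unless the datasheet calls for methanol. Pipette gently against the wall of the dish. Spare fixed dishes will usually keep for a week or two in PBS at 4°C, which is handy if you need to try another dilution.

Include an induced sample with no primary antibody, because senescent cells are more autofluorescent and can look falsely positive, especially in the green channel. Use a far-red secondary if you have one, and image everything at the same exposure.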